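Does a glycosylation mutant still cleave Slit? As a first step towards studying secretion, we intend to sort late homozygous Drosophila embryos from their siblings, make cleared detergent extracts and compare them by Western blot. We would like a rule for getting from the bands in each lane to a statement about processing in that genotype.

Start with T molecules of Slit, of which a fraction f is cut. This produces fT copies of each fragment. The band intensities are

N = a × fT and C = b × fT,

where a and b cover each fragment's persistence, extraction, transfer and antibody response.

Reading C ≈ 0 as f ≈ 0 requires b to be appreciable. But some embryo extracts show Slit-N readily and Slit-C only rarely, so b can be tiny while cleavage proceeds. Because other labs obtain a strong Slit-C band, b must be judged from your own sibling controls.

A genuine N band, however, requires f > 0. It follows that you should probe both ends, using anti-Slit-N at 1:50,000 and C555.6D at 1:100. Since a is unknown, N does not supply the value of f.

Looking in the wrong place also makes b zero. Search near 40 and 80 kDa, allowing for shifts from altered glycosylation, and confirm that an 80 kDa band is almost lost in amontillado mutants.

If the glycosylation mutant shows Slit-N, classify it as able to cleave Slit and proceed to the secretion assay.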